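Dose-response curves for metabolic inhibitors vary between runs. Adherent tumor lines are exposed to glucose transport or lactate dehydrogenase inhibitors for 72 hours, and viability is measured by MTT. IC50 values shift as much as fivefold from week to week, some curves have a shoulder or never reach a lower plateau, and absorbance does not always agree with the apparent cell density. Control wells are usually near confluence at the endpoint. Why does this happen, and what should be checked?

The likeliest cause is variable cell density, compounded by MTT itself. Confluent controls stop growing and deplete glucose, shifting sensitivity, while MTT reduction depends on the NAD(P)H metabolism these inhibitors disturb.

Run parallel plates at the usual, half and quarter seeding densities, comparing MTT with nuclear counts or sulforhodamine B. If IC50 follows density, seed so that controls finish below 70 to 80% confluence, or shorten exposure to 48 hours. If the readouts disagree, replace MTT.

Keep glucose, pyruvate, serum lot and DMSO constant, use fresh compound aliquots, and inspect top doses for precipitate.

Persistent shoulders or incomplete inhibition may reflect cells surviving on respiration, with off-target killing at higher doses. A time-zero plate helps distinguish arrest from killing and allows growth-corrected GR50 values. Without a plateau, report maximum inhibition rather than extrapolating.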